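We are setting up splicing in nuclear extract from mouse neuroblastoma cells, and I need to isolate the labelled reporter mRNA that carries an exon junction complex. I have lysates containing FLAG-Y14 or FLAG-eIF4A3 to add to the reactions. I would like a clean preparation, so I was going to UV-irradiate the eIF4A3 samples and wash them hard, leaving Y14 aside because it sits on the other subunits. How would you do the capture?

Keep Y14 and skip the irradiation. MAGOH–Y14 locks eIF4A3 around RNA, and the locked complex withstands 1% Empigen BB uncrosslinked, so Y14 recovers spliced mRNA despite binding indirectly.

Have each bait present during splicing, then divide the reaction. Capture one portion in mild buffer and the other with 1% Empigen throughout binding and washing. Empigen removes the signal from eIF4A3 merely recruited to splicing complexes, which mild buffer retains. The evidence comes from human extracts, so compare the two yields, after subtracting tag-only background, before scaling up your mouse preparation.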